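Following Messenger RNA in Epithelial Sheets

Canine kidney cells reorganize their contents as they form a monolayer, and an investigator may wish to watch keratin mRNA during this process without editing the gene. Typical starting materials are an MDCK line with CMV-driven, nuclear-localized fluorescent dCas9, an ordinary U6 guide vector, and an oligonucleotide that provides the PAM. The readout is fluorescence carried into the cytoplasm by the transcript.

Express the guide from three to six tandem cassettes on a single plasmid, and restrain dCas9 with an inducible promoter wherever practical. Every repeat needs a U6 promoter, the spacer, a scaffold and a Pol III terminator. Adjust induction until guide-free cells show visible nuclei and dark cytoplasm. An ordinary vector can leave most of the protein unloaded and unable to recognize RNA, so even a plentiful message may go undetected. Single cassettes do suffice in some expression systems, and no optimum is established. Compare several copy numbers when adopting a new cell type.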